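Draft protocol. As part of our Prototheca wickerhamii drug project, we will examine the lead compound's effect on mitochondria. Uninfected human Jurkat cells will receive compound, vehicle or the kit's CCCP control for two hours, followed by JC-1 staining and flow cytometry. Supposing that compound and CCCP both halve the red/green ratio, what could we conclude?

Comments. Reading voltage from colour is risky when the rule is carried into cells where it hasn't been established. In P. wickerhamii, CCCP can inexplicably raise the ratio, so an increase there need not mean hyperpolarization.

Here, however, no alga is stained and no rule is being carried over. JC-1 is well established in Jurkat cells, and your supposed control behaves normally. The result would indicate depolarization in these human cells. Proceed as drafted.

1. Stain all tubes together, following the kit.
2. Divide each background-corrected red/green ratio by the vehicle ratio.
3. Report the decrease as a loss of mitochondrial membrane potential.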